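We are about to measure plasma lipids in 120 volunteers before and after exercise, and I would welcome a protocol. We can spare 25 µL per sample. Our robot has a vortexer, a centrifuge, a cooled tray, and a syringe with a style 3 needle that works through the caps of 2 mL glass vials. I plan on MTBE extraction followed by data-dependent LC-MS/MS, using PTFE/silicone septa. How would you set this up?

A repeatedly pierced septum exposes all its layers to vortexed solvent. With yours, MTBE would reach the silicone and carry polysiloxanes into the extracts, where they can dampen lipid signals and trigger useless MS/MS scans.

Above all, substitute bare PTFE discs, which should cut those peaks a hundredfold or so. Pair them with a style 5 conical side-port needle, because your blunt style 3 can core them and clog. The discs will not close up again, so set the tray to about 4°C and avoid long queues.

Add labeled standards to 25 µL of plasma and bring it to 800 µL in 50% methanol. Add 750 µL of MTBE, vortex, centrifuge, and take about 520 µL of upper phase. Repeat with 600 µL of pure MTBE, taking about 860 µL, to recover more phospholipids and lysophospholipids. Adjust the withdrawals to your actual phase volumes, leaving about 100 µL above the interface at the end.

The benefit may vary with supplier and puncture count, so first send blanks through the entire sequence with each closure and compare the peaks repeating every 74.019 Da. Then check evaporation, recovery, linearity, precision, and carryover.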